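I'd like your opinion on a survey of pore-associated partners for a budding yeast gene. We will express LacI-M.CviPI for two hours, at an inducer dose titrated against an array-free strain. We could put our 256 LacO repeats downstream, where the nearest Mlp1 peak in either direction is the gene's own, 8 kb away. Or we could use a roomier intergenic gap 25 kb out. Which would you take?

Excess enzyme swamping the signal is the common fear, but your titration deals with that.

What I checked was the slack between the probe and its mooring. A probe held close probably sweeps too little space to meet many partners, and arrays within about 3 kb of a pore site miss most of their distant contacts. That might make the farther gap look safer.

But the loss requires a short tether. Counts climb sharply near 6 kb, and your downstream site has at least 8 kb on both sides, within the working range for broad discovery. Going much farther tends to bring in partners away from pores, which you aren't looking for.

Take the downstream site and proceed as planned, counting gains beyond 30 kb or on other chromosomes as long-distance contacts.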